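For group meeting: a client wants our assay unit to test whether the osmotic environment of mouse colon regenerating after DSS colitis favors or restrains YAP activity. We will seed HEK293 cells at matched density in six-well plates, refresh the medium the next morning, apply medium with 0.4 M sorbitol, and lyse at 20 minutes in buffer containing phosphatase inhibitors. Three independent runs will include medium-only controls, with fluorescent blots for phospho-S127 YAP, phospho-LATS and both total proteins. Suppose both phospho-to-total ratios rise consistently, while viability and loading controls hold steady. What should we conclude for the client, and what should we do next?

The tempting reading is that osmotic stress activates LATS, LATS phosphorylates S127, and YAP is therefore restrained. We can probably trust the phosphorylation itself. Matched density and medium-only controls make crowding or the medium change unlikely explanations, while steady viability and loading argue against dying cells or uneven samples.

But does more phospho-S127 mean less activity here? That site works by recruiting 14-3-3, which holds YAP in the cytoplasm. Hyperosmotic stress can also drive NLK to phosphorylate neighboring S128, disrupting that interaction. YAP could therefore enter the nucleus and activate transcription even while both our ratios rise. We cannot be sure that happens in our cells, but a single blot at 20 minutes cannot distinguish transient activation from inhibition, so we risk giving the client the wrong direction.

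Then we have to ask what our treatment represents. Adding 0.4 M sorbitol takes the medium to roughly 700 mOsm/kg, and nothing we have been given says regenerating crypts experience that. Healthy colon can concentrate fluid around its crypts as it absorbs water, whereas a leaky, poorly absorbing colon after DSS might sit closer to plasma. The relevant change could even be a fall in osmolality. More HEK293 blots, or an S128 antibody, would refine our account of sorbitol shock without closing that gap.

We should tell the client that acute, severe hyperosmotic stress raises LATS and YAP S127 phosphorylation in HEK293 cells, and that their question remains open. Next we will request healthy and regenerating colon samples and measure the osmolality of fluid at the mucosa, accepting it as an approximation of what crypts experience. We will then expose colonic organoid monolayers to that range and base our answer on nuclear YAP and its target transcripts, Ctgf and Cyr61, followed from 20 minutes to 24 hours.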